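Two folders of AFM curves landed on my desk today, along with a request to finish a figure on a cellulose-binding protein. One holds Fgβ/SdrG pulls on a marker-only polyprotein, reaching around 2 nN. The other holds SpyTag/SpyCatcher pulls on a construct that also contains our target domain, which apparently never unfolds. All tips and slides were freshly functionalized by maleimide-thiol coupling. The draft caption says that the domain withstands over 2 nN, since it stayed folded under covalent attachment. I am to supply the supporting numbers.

The caption borrows a force from one folder and applies it to the other. That works only if identical anchor chemistry means identical anchor strength, and here I doubt it does.

With SdrG, a tip anchor can be loaded, released and loaded again. Tension helps water open its succinimide ring, leaving a tougher linkage. The SpyCatcher tethers had no such preparation, because their first pull was also their last. My default expectation is that they broke below the reversible maximum, at adducts that were still closed.

Here is my order of work.

1. I will trace each bond in both assemblies through the preparation records, looking for hydrolysis or earlier stretching. A single untreated end could have set the limit.

2. I will discard multiple tethers and curves lacking the marker fingerprint.

3. I will treat the covalent folder as a pilot and read its detachment forces directly, since I cannot predict the shortfall.

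4. I will multiply pulling speed by the final slope of force versus piezo travel to get loading rates, then compare medians and 90th percentiles where the rates overlap. Comparing maxima would favor the fuller folder.

5. I will rewrite the caption to claim only the forces that the target-containing tethers reached. This is the correction that matters most.

6. To probe higher, I will propose putting the target on the SdrG handle. Stiffer levers would do nothing for a failing anchor. Covalent alternatives are to remove maleimide from both sides, pre-stretch gently, or open the rings in mildly alkaline buffer. Each is unproven for us, and the last might destabilize our domain.

7. Because the constructs differ, these folders cannot establish the mechanism. I will request one construct measured with untreated and pre-hydrolyzed anchors. Stronger treated tethers would support my reading, while equal forces would send me looking for incomplete hydrolysis or another fragile link.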